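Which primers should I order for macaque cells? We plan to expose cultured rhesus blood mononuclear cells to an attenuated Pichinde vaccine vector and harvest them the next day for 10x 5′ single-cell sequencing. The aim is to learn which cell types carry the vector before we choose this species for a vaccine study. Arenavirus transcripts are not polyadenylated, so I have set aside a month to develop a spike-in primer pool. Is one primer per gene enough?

The usual response to an untailed target is to design primers for it, but that assumes the supplied oligo-dT will miss it, and the assumption could cost you a month. In cultured, HLA-DR-enriched human blood cells, unmodified GEM-X 5′ chemistry finds these vectors' RNA in about a third of monocytes a day after one infectious unit per cell. Macaque cells are a different system, so check that this carries over.

Run exposed and mock cultures with the standard kit, aiming for at least 30,000 reads per cell. Append the four viral genes and the transgene to the rhesus reference, or their reads will go uncounted. For each animal and cell type, calculate the fraction with any vector gene detected. Confirm clean mocks, and inspect exposed samples' empty droplets and lymphocytes for stray RNA.

Compare those fractions with flow cytometry for a viral protein on a parallel aliquot, remembering that RNA alone does not prove productive infection. Custom primers might detect more, but postpone the order unless sequencing falls far short of flow and extra depth fails to help.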